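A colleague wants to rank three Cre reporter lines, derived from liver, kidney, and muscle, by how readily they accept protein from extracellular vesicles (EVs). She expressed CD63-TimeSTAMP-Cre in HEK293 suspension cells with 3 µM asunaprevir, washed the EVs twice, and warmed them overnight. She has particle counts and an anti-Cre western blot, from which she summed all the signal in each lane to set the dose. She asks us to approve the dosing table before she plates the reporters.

The table should wait for a new EV batch produced without asunaprevir. Her doses count all Cre as available cargo, yet EVs made under this inhibitor carry almost exclusively the anchored fusion. Neither washing nor prolonged warming appreciably changes that. All three lines could look resistant simply because they received hardly any free Cre.

First, she should reread the existing blot, separating the fusion near 100 kDa from free Cre near 38 kDa. The present batch can serve as her uncleaved reference.

Second, she should repeat production with no drug at any stage, harvest around 48 hours after transfection, and use or freeze the purified EVs directly. Loading still occurs, apparently because some fusion reaches vesicles before the slow linker cuts. If cloning is feasible, she should also make the Synechocystis DnaB mini-intein version with C1A and S155D. It tends to supply more free Cre, and functional delivery has been established only for the intein design.

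Third, she should blot lysates and equal particle numbers, including an unanchored Cre control. She can record free/(free + fusion), but the dose should follow this formula: particles per well = desired free Cre signal/free Cre signal per particle. Blot values are approximate, so all three lines should receive the same batch.

Fourth, she should verify that Cre resists added protease unless detergent is present. Because the evidence on these linkers is narrow, she should also compare aliquots after 0 and 24 hours at 37 °C, expecting no gain.

Finally, she should test delivery in its own right, since free Cre must still escape endosomes. Each line needs wells with and without chloroquine, titrated around 50 µM, with viability and recombination read at 48 hours. Fusogen-bearing Cre vesicles provide a positive control. Any ranking obtained with chloroquine should be reported as assisted delivery.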